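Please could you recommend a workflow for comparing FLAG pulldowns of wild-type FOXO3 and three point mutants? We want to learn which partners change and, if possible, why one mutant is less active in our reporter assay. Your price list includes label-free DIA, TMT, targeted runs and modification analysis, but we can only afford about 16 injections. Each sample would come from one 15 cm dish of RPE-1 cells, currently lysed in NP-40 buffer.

I'd use label-free DIA on 15 samples: wild type, the three mutants and an empty-vector control, each in three independent replicates. Spend the remaining injection first on a wild-type pilot to confirm that one dish yields enough FOXO3 and known partners such as 14-3-3. TMT adds labelling cost and can compress differences, while targeted runs suit follow-up.

Keep the NP-40 lysis, adding protease and phosphatase inhibitors, plus Benzonase and magnesium to release chromatin-bound FOXO3. Finish with three detergent-free washes, changing tubes at the last, and submit the beads for digestion, since NP-40 interferes with the analysis. Match expression, confluence and time since feeding, because serum drives FOXO3 out of the nucleus. Process one complete replicate set at a time.

Define partners against the empty-vector control, then compare mutants after normalising to recovered FOXO3. Request a phosphopeptide search of the same data and supply the mutant sequences. This needs no extra injections, although coverage will be patchy without enrichment.

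For the weak mutant, first do FLAG immunofluorescence and blot for total FOXO3, phospho-T32 and phospho-S253. More phosphorylation, cytoplasmic staining and 14-3-3 binding would point to nuclear exclusion. In that case partners may be lost indirectly, so compare T32A/S253A/S315A FOXO3 with and without your mutation by pulldown and western. Restored binding would suggest that the mutation acts through inhibitory phosphorylation. Test that pair in the reporter too, since binding can recover without activity. If abundance and localisation are normal, test DNA binding by ChIP-qPCR, especially for a forkhead domain mutation, since pulldowns could miss that defect.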